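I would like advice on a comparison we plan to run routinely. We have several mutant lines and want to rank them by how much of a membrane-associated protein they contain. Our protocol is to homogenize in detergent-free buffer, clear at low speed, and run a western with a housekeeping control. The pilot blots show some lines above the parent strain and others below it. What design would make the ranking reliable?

Base the ranking on samples boiled whole in SDS buffer and loaded without clearing. Your present protocol measures only what stays suspended. A line that sends more of the protein into the debris will rank too low, and one that sends less will rank too high. The distortion can reach about twofold, and it survives both replication and housekeeping normalization.

To learn what the pilot differences mean, handle the clearing step as a fractionation:

1. Homogenize every line equally thoroughly, set aside input, and spin immediately at a recorded g-force.
2. Resuspend each pellet to match its supernatant's volume.
3. Boil both fractions in sample buffer and run the same volume of each.
4. Verify that pellet (P) plus supernatant (S) accounts for the equivalent input, then compute p = P/(P + S).

A line whose p differs from the parent's has redistributed the protein, whether or not its total also changed. Test every line, because even related mutants can behave differently. Cleared lysate is suitable for routine ranking only where p proves negligible or equal across lines.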